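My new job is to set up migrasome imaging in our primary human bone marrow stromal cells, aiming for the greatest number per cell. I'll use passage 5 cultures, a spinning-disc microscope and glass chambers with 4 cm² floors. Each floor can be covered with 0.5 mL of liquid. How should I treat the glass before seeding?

I notice that I'm about to swap the question "what gives the most?" for "what drives the mechanism I know?" Those questions can have different answers once a second mechanism contributes, since my choice would take no account of it.

The mechanism I know is migration, and the one I'd miss is edge retraction in stationary cells, which also produces fibres and migrasomes. Reaching for fibronectin would build a lower yield into all our later work.

Reasoning alone won't name the winner, but the little evidence there is puts poly-L-lysine ahead of fibronectin, collagen IV and several laminins for these cells. It probably grips the fibres better. I'll use 0.5 mL at 40 µg/mL, giving 5 µg/cm², seed thinly and fix at 24 hours. I'll count around whole cells, with matched fibronectin chambers alongside to measure our own gain.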